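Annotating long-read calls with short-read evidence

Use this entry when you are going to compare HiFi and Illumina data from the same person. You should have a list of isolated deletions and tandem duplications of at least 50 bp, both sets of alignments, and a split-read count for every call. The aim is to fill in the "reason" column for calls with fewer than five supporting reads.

Entering "identical repeats" throughout would mislabel most unsupported duplications, since about three quarters have distinguishable junctions.

1. Assemble and verify each allele from HiFi reads, because consensus errors resemble poor sequencing.
2. Find the fraction of read-length breakpoint windows aligning better with the variant than without. This measures distinctiveness.
3. Count short reads crossing the allele's breakpoints without errors, because ordinary depth hides shortages.
4. Enter "uninformative junction" below 0.3. At 0.5 or above, with under five clean reads at 50×, recheck the allele and enter "too few correct reads".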